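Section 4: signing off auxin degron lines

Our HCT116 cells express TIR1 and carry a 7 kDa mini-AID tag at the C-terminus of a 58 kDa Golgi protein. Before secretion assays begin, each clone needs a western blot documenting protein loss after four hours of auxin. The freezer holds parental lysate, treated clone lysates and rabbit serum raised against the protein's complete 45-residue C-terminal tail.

Accept a blank auxin lane only after the same antibody has detected the fusion without auxin.

1. Include untreated clone lysate, because parental bands prove recognition of native protein only.
2. Probe duplicate blots with the serum and a luminal-domain antibody. Tagging can wipe out a tail serum's binding, even when the whole tail is present and denatured. The frequency is unknown, so always check.
3. Require an untreated band near 65 kDa, since that identifies the fusion.
4. Measure loss with an antibody showing that band, because one that misses it gives blanks regardless of depletion.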